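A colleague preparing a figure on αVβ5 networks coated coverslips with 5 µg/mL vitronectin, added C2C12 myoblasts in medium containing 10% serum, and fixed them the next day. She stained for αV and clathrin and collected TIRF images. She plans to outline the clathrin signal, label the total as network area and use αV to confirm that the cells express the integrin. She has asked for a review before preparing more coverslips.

These cultures are unlikely to contain large networks. A day on vitronectin yields focal adhesions. Small reticular adhesions follow around day four, and large networks by about day ten.

She should repeat the experiment on fibrillar collagen I, where one to three days is enough. The coating is eight parts cold rat-tail collagen (3–4 mg/mL), one part 10× DMEM and one part 10× buffer (260 mM sodium bicarbonate, 200 mM HEPES), checked for pH 7.4. She should clear it at 9,000 g for 3 minutes at 4 °C and spread it sparingly over chilled coverslips. It needs 5 minutes on ice and 30 minutes at 37 °C under 5% CO₂. Cells go onto the wet surface for 48–72 hours.

Her outlines also need revising. Networks are largely clathrin-free, and αV alone includes focal adhesions, so she should trace interconnected αV and stonin1 signal that lacks paxillin.

Because support for the faster timing is qualitative, she should count network-positive cells on both surfaces at 24, 48 and 72 hours.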